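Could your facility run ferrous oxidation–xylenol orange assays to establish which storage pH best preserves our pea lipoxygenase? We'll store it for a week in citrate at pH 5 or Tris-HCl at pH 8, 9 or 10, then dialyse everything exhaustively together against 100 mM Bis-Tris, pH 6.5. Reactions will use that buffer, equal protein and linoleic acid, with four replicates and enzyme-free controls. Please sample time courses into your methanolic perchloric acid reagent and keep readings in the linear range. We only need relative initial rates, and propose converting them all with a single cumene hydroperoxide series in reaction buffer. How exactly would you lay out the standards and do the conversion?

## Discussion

The main chemical concern is that citrate binds iron and can suppress xylenol orange colour, making the pH 5 sample appear inactive. Exhaustive dialysis in a shared bath should remove that difference, along with the Tris. Any effect of Bis-Tris on colour will be common to samples and standards. Lasting loss of the enzyme's iron during storage would be real damage under that condition, although citrate and pH cannot be separated as causes.

Cumene hydroperoxide need not give the same colour yield as linoleate hydroperoxide, but the same enzyme and substrate should give essentially the same products throughout, so that factor cancels in rate ratios. Enzyme-free controls cover autoxidation, and time courses reveal lags or product loss. A single series should therefore be adequate, with high confidence.

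Prepare standards at 0, 5, 10, 20, 40, 60, 80 and 100 µM in 100 mM Bis-Tris, pH 6.5, in triplicate, keeping any stock solvent constant. Treat them exactly like reaction aliquots, for example by adding 100 µl to 900 µl of the same reagent batch. Develop everything for the same time, about thirty minutes in the dark, and read at 560 nm. Fit absorbance against concentration over the linear portion, with a free intercept.

For each reaction, subtract the time-matched enzyme-free absorbance and fit the early linear change against time, after any brief lag. Divide that slope by the standard slope to obtain µM cumene hydroperoxide equivalents per minute. No dilution correction is needed when standards and samples are handled identically. Finally, divide each rate by the mean for one chosen storage condition and report the ratios with uncertainty from the four replicates. The assay can go ahead as proposed.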